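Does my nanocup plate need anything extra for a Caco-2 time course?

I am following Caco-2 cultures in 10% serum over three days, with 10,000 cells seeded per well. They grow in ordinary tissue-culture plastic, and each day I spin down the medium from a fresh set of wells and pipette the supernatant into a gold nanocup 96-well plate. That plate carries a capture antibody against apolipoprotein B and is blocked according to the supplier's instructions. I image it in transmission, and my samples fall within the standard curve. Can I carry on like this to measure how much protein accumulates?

A nanocup sensor responds only to material very near its gold surface. This causes trouble when cells are grown on the sensor itself, because poorly attached or thinly seeded cells put little material within its reach. In that setting, a 100 µg/mL polyethyleneimine coat and 20,000 Caco-2 cells per well can strengthen the signal, although experience varies among labs and you would need to check against bare gold.

Your cells stay on plastic, and only supernatant reaches the sensor. The signal comes from protein captured by the antibody, so cell adhesion to gold plays no part. Carry on with your present surface and seeding density. Adding a positively charged polymer could just encourage nonspecific protein binding.

Record a baseline in buffer, incubate with the sample, wash, and read again in the same buffer. Subtract the response to unused medium containing the same serum. Prepare the standards in that medium too, read the concentrations from the curve, and multiply by any dilution factor. Then compare the days using your replicate cultures.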